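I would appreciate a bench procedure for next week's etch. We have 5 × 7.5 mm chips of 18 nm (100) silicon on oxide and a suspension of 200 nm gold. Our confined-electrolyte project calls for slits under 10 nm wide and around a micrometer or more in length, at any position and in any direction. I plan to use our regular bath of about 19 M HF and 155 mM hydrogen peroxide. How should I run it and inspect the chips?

Your regular bath suits this job. With 200 nm gold on 18 nm silicon over oxide, 155 mM peroxide drives particles sideways even in 19 M HF. That spoils a chip meant to carry round pores, for which you would drop to about 20 mM. You are asking for slits, however, and the sideways motion cuts them under 10 nm wide and up to several micrometers long.

1. Set up with full HF precautions, including a suitable fume hood, HF-rated protective clothing, face protection, compatible plastic vessels, calcium gluconate gel and a trained colleague nearby. Even a small patch of exposed skin can be fatal at this strength.

2. Deposit the gold on a clean chip by your normal procedure, and tape the backside.

3. Make the bath fresh. Combining 3.07 mL of water, 6.40 mL of 49% HF and 152 µL of 30% H2O2 gives approximately your stated concentrations. Add the acid to the water, then add the peroxide.

4. Place 20 µL on the face of the chip, taking 60 seconds as your starting etch time.

5. Rinse thoroughly with deionized water and dry the chip gently. Collect the etchant and rinses as your laboratory's HF waste procedure requires.

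6. Survey the surface by SEM using fields several micrometers wide, so that you can follow slits from end to end. Then raise the magnification to assess their widths.

7. Record the positions of slits that meet your length requirement. Several micrometers is the upper end of the range, so measure each candidate before assigning it to an electrolyte experiment.

You do not need to steer the particles, since any position and direction will serve. Reducing the peroxide would only move you toward round pores that your project has no use for. Go ahead at 155 mM.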